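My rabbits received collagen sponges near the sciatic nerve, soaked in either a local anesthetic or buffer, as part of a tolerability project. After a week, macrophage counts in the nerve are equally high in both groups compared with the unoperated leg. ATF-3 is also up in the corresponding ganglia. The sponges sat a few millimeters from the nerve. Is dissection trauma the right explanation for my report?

**Best answer:** Add rabbits that get the same dissection but no sponge, then subtract their day-7 macrophage density from that of your buffer group. The difference estimates what the implant adds. Collagen soaked in buffer can bring macrophages into nearby nerves and ganglia, probably without touching them. Your ATF-3 finding cannot exclude this, as surgery alone may raise it just as far with fewer macrophages. The evidence is limited and comes from rats, so check it this way in rabbits. Until then, report that dissection and implant effects cannot be separated.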